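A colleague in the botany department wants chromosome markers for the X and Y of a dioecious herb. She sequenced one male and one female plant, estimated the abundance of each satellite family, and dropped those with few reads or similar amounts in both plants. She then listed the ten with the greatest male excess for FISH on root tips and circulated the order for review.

Reassign at least five probes to families chosen regardless of sex bias, including highly and moderately abundant tandem repeats. Similar totals can conceal a Y block among autosomal copies, or different positions on X and Y. Conversely, even a huge male excess can be one plant's autosomal variant.

Fill the other places with biased families, abundant ones first, and restore rare candidates with male/female ratios of at least 2 or no female reads, which may be Y-exclusive. This allocation rests on limited animal evidence, so verify patterns in several plants of each sex.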